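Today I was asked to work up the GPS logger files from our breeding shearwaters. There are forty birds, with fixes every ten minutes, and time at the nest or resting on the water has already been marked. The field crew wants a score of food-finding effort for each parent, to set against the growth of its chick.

Before scoring anyone, I must compare a pooled hidden Markov model of search and transit with one allowing focused search, broad search and transit. A bird sweeping loosely around a patch falls between the usual two categories, and part of that flight gets called commuting. Because parents may differ greatly in how much they sweep, my effort score could end up measuring their style of searching.

I'll hold the marked periods and unreliable fixes as known states, then run each model from around 25 starting sets, with gamma distances and wrapped Cauchy turns centred at zero.

The maps matter most. I want to see whether looping flight leaves the transit class, and whether the intermediate state surrounds the tight clusters. The transition matrix should show birds passing through it on their way in and out. If it is scattered without pattern, two states will do, even if BIC prefers three.

Finally, I'll list each parent's two search shares and their sum, and see whether the ranking changes between models. None of this demonstrates prey capture.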